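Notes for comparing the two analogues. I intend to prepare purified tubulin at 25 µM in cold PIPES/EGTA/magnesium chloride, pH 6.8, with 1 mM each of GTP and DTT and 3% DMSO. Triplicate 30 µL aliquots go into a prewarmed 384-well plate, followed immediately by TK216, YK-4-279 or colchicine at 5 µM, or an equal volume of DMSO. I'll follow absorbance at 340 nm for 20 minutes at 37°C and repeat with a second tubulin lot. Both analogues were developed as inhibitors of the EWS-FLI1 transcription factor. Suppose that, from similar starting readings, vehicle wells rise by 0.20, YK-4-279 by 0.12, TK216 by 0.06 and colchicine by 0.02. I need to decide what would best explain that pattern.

The rise at 340 nm comes from light scattered by microtubules and approximately tracks polymer mass. Relative to vehicle, it is reduced by 40% with YK-4-279, 70% with TK216 and 90% with colchicine. The wells contain no EWS-FLI1, so the analogues' intended target cannot explain these differences.

Could simply adding a small molecule at 5 µM do this nonspecifically? There is only one compound molecule per five tubulin dimers, which is far too little for general denaturation, and it cannot appreciably change the buffer pH or deplete 1 mM GTP. Colloidal aggregates can sequester dilute enzymes, but here roughly 2 µg/ml of compound faces 2.5 mg/ml of protein. Solvent and handling are matched by the DMSO wells. Absorbance by a compound would add a constant offset, and precipitation would add turbidity, whereas these wells start alike and rise less. None of these effects plausibly accounts for the pattern.

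Specific binding does account for it, because a minority of drug-bound dimers can hinder growth at microtubule ends, as happens with colchicine. The second tubulin lot will check reproducibility, although turbidity does not identify the binding site.

The best explanation is that both analogues directly inhibit tubulin polymerisation, with TK216 more effective than YK-4-279 at 5 µM and both less effective than colchicine.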